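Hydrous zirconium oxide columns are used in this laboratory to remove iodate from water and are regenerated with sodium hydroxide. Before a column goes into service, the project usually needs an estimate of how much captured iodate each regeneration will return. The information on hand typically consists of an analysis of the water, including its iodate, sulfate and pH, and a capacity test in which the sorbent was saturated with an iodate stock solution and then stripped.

1. Load fresh sorbent at the water's actual iodate concentration, competitor concentrations and pH. This choice matters most, because loading determines how much iodate resists stripping. Pure 10 mM iodate leaves roughly a tenth to a fifth of its load behind. Feed near 1 mM with sulfate binds several times less but usually releases nearly all of it. Borrowing the stock test's percentage therefore understates recovery, and borrowing its residue per gram can wrongly predict almost none. Chloride and nitrate compete too weakly to replace sulfate.

2. Collect fractions until the effluent settles at the feed concentration. Calculate uptake as q = Σ(C₀ − C)ΔV/m, where C₀ is feed concentration, C is effluent concentration, ΔV is fraction volume and m is sorbent mass. Retain negative terms, because sulfate can push bound iodate back out.

3. Rinse briefly to clear the feed, then pass 0.1 M NaOH until release is negligible. Recovery is the amount released divided by the amount bound. Check any shortfall by measuring iodine on the solid, since it could be a measurement error.

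4. Rinse, then pass 0.1 M HCl until outlet and inlet pH agree. Most uptake needs protonated hydroxyl groups, so salt or alkali alone restores only part of the capacity.

5. Run several cycles and report the first separately, because fresh material can return less even with sulfate present.

6. If the cause matters, load at both iodate concentrations with and without sulfate, and strip identically. Sulfate plausibly blocks irreversible sites, but this is unproven, and concentration may also contribute.

7. Test trace iodate, sulfate-free water, long contact times and other sorbents separately, because these expectations rest on small columns of amorphous oxide. With antimony(III) doping, also measure iodide, since a little iodate is reduced.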